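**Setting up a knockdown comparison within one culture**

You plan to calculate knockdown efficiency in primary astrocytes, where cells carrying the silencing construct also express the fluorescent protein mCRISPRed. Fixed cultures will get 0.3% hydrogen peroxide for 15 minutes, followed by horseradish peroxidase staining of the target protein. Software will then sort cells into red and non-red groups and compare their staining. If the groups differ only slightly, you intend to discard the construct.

**Risk.** The block roughly halves the fluorescence of purified mCRISPRed in solution. Whether fixed astrocytes lose as much is unconfirmed. If they do, dim construct-bearing cells will join your non-red controls and bias the efficiency.

**Action.** Before judging the construct, image two spare fixed wells. Block one and give the other buffer for 15 minutes. Wash and reimage the same cells at the same settings. Compare background-subtracted after/before ratios and the numbers still classed as red. If they match, keep the block and verify once through the whole stain. If blocking loses more, first try leaving it out and detecting the target with a far-red secondary antibody.

A user asks, "Can I count on that working, and what if it doesn't?"

It removes the peroxide exposure, but it also removes enzymatic amplification, so a scarce target could be too faint. In that case, pilot tyramide amplification without blocking. Check background by omitting the peroxidase conjugate, and repeat the reporter comparison on the tyramide buffer, which contains trace peroxide. If either fails, image mCRISPRed before blocking, align the images, and assign your groups from those first pictures.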